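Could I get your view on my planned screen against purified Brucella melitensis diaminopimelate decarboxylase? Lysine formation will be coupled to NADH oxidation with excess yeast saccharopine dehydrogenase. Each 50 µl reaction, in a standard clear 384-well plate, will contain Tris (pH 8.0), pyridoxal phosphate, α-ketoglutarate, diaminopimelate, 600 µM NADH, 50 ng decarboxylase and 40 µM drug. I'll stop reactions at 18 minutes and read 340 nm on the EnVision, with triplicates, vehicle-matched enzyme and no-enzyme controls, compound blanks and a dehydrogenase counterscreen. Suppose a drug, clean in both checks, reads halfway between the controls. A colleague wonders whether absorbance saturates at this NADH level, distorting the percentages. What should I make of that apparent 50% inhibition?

I picture an NADH molecule sitting in 50 µl of liquid, roughly 0.45 to 0.5 cm deep. At pH 8 it is stable over 18 minutes unless lysine appears and the dehydrogenase oxidises it. Once the reaction is stopped, it should remain as it is until a prompt read.

When the light arrives, how much do its neighbours shade it? In a 1 cm cuvette, 600 µM NADH would give an absorbance of about 3.7, which would justify your colleague's concern. In this well it gives roughly 1.7 to 1.9, plus a little from plastic and pyridoxal phosphate. About 1% of the light still gets through, which an EnVision should handle. Adding stop solution dilutes the NADH but deepens the liquid, so the total changes little.

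To distort the percentage seriously, stray light would have to approach that transmitted 1%. If I assume 0.1%, a true absorbance of 2.0 reads about 1.96, shifting the midpoint of a one-unit window by only about one percentage point. A short NADH dilution series in the same plate would confirm this.

I also ask whether the NADH could be gone before the stop, since an exhausted enzyme control would understate inhibition. Fifty nanograms is roughly 20 nM decarboxylase, which would need to sustain nearly 30 turnovers per second to use it all. At an illustrative 10 per second, it uses only about a third. Nothing here indicates exhaustion, and it would be obvious because the enzyme controls would sit near background.

I would take the result as about 50% inhibition of the decarboxylase at 40 µM under these conditions. Saturation is unlikely to matter, and the clean blank and counterscreen argue against compound absorbance and dehydrogenase inhibition. I'd move the drug on to a dose-response curve.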